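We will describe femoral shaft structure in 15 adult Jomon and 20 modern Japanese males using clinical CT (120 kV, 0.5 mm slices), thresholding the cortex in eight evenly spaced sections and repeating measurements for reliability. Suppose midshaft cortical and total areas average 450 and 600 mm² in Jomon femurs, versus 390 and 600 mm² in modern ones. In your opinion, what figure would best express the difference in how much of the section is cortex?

The question concerns the share of the section occupied by cortex, so the appropriate measure is relative cortical area: cortical area divided by total subperiosteal area, multiplied by 100. The supplied means give 450/600, or 75%, for the Jomon femurs and 390/600, or 65%, for the modern ones. Because total area is the same, the difference lies in the medullary cavity, which averages 150 mm² and 210 mm² respectively.

The measurement issue worth weighing is whether clinical CT and thresholding could create a gap this large, since blurring at the bone surfaces makes the boundary depend somewhat on the threshold. Treating the sections as circular gives rough cortical thicknesses of 6.9 mm and 5.6 mm. Both are well above the resolution of a clinical scanner, and the difference of about 1.3 mm greatly exceeds the few tenths of a millimetre by which a reasonable, consistently applied threshold would move an edge. Much of that error would also be shared by the two groups, so it does not change the reading.

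For the report, calculate the percentage for each individual and then average within groups, giving standard deviations and a confidence interval for the difference. Those averages may differ slightly from the ratios of the mean areas. The other sections can be expressed in the same way to show whether the contrast extends along the shaft.

The Jomon femurs have about 15% more cortical area than the modern ones (60/390), but that is a relative increase, and it conveys less directly how each section is divided between bone and cavity. The best figure is relative cortical area at midshaft: 75% in Jomon males versus 65% in modern males, a difference of 10 percentage points.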